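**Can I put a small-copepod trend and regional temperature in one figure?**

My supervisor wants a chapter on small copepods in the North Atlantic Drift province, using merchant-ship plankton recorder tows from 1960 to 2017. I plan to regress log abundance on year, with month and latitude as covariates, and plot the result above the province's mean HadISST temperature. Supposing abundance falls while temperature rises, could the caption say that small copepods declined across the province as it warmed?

**Best answer**

That caption claims too much. In this province over those years, the temperature trend at the recorder's sampling locations differs from the province-wide trend. Sampled temperatures can be flat or falling while the region warms, and the gap can match or exceed the whole warming signal of about 0.01–0.02°C per year. Your two panels would describe different temperature histories.

Month and latitude covariates do not remove the problem. Temperature varies far more across the ocean than it has changed over decades, so changes in sampling can hide a trend or create one. The cause might be routes shifting toward colder longitudes, or uneven coverage of warm and cool decades, but you can proceed without settling that.

1. Assign each sample to its 1° cell, year and month, and extract those cell-months from HadISST.
2. Extract all of the province's cell-months for 1960–2017 from the same product. Should you widen the chapter, leave out provinces that are mostly ice-covered or stretch far beyond the survey.
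3. Fit each dataset with temperature = month effect + a × (latitude − mean latitude) + b × (year − 1960) + Normal error.
4. Compare the two values of b, with their 95% intervals. This is the deciding step. Similar seasonal cycles and latitude gradients do not guarantee similar warming, and samples that are colder by a constant amount can still warm at the regional rate.

Agreement would let you use the regional rate, as it does on the Northwest and Northeast Atlantic shelves. In the Drift province, expect disagreement. It doesn't follow that your copepod trend is biased, and the comparison supplies no correction for it.

Draw both fitted temperature trends in the lower panel, labelled "sampled locations" and "whole province". If abundance does fall, write "Small copepods declined in the survey samples", give both temperature slopes, and drop "across the province as it warmed".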